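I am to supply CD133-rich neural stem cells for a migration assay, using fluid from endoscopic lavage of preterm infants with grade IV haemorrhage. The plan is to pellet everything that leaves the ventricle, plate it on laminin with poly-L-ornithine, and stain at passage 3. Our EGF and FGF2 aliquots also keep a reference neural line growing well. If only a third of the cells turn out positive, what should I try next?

Dead growth factors would be everyone's first guess, but the reference line thrives on the same aliquots.

I am more interested in the word "everything". It merges fluid that has been standing in a cavity with fluid that was briefly run through it. Shed cells probably build up in the former and leave when it is drained, so rinsing may add mostly other cells.

Here the standing fluid is bloody cerebrospinal fluid, and the rinse is litres of Ringer's. Grown separately, they give roughly two-thirds and one-quarter CD133-positive cells at passage 3. My mixture would probably fall between them, and I could waste months adjusting the medium, or decide that these infants are poor donors.

So I would change the collection first, and may as well do it from the outset. I will ask the surgeon to fill a 50 mL syringe from the outflow channel, with minimal suction, before any irrigation. I will spin that alone at 370 × g for 10 minutes, and keep any lavage in separate flasks. I should then see around 60% positive cells, varying widely by donor.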